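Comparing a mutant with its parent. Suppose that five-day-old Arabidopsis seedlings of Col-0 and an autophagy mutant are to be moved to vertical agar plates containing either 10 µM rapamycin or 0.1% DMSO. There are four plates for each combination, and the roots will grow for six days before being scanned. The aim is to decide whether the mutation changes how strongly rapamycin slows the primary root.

On agar, rapamycin inhibition can vanish within one or two days, possibly through precipitation. A six-day total then understates sensitivity and shrinks differences between genotypes.

Mark every root tip at transfer and every 24 hours. For each genotype and day, calculate R = mean new growth on rapamycin / mean new growth on DMSO. Plot R against day, and compare genotypes over one shared interval before R returns towards 1, probably the first two days. Evidence for this fading is limited, so let your plot decide. If inhibition holds steady, totals suffice.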